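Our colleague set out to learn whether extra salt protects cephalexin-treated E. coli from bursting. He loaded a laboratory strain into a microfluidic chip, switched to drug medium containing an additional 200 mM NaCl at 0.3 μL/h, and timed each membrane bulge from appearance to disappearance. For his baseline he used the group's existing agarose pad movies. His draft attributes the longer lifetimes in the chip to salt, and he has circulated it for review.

Repeat the chip run without extra salt, keeping the drug, flow rate and medium switch identical, and make that the baseline. Gentle flow can itself detach bulges, which cease growing and survive, so the pad comparison may overstate protection. Rescore the movies, recording a gap or independent movement as detachment, an outcome competing with rupture. Report how often it occurs and present lifetimes both including and excluding it. Censor bulges that drift out of view. How much delay detachment explains is unsettled, so check whether the longest survivors stopped enlarging after separation.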